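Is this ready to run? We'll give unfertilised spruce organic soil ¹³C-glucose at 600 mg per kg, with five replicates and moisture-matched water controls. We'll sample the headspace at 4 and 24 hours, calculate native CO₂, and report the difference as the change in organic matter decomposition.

Not until you consider that your treatment also acts on what produces your signal, which can weaken while the process carries on. Senescent cells, for example, can stop staining after a lysosome inhibitor, probably because the staining enzyme is disrupted.

Your microbes probably shift their respiration towards glucose while mining organic matter for nitrogen. You could therefore announce slower decomposition when it was really faster.

Native CO₂ can drop here even with gross nitrogen mineralisation several times the control rate, so add ¹⁵N pool dilution. Prepare three extraction jars per gas jar, each with the same treatment and 3 mg N per kg as ¹⁵NH₄Cl. Measure ammonium and its label at 0, 4 and 24 hours. Publish both fluxes, calling them decoupled if they diverge.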